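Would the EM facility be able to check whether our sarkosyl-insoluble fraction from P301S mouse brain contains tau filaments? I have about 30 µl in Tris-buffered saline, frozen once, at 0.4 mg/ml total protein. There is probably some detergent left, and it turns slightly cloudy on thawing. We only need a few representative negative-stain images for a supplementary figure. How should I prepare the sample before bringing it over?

Very likely, yes. This is a routine negative-stain job, and 30 µl is plenty at 3 to 5 µl per grid. Slight cloudiness is normal for this fraction, and one freeze is rarely a problem, so I would bring it essentially as it is.

- Contact the facility first about biosafety, since the material can seed tau aggregation and staining should not be assumed to inactivate it.
- Keep it frozen until the day, then thaw and carry it on ice. If already thawed, a day or two at 4 °C is preferable to refreezing.
- Resuspend by gentle pipetting. Avoid filtering or clearing spins, which lose filaments, and sonication, which shortens them.
- Bring some buffer for dilutions, and mention the residual sarkosyl.

Ask them to try it neat and at 1:5 on glow-discharged carbon-coated grids. A typical preparation is one minute of adsorption, two or three water washes to remove salt and detergent, and 2% uranyl acetate for 30 to 60 seconds. Look for unbranched filaments roughly 10 to 20 nm wide, and collect overviews and close-ups with scale bars.

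If detergent spoils the staining, dilute in TBS, pellet at 100,000 g for an hour and resuspend in 10 to 15 µl. Reserve 10 µl beforehand for immunogold labelling, in case you need to prove that the filaments are tau.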